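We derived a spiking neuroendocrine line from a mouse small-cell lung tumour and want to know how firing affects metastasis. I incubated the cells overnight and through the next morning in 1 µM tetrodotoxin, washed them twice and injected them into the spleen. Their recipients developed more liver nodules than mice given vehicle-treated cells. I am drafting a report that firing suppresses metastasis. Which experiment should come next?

Hold that claim, because you may have stimulated the cells. Silenced cells can compensate and turn hyperactive once the blocker is removed. Next, compare colony formation under vehicle, uninterrupted tetrodotoxin and your wash protocol. Rebound remains an inferred mechanism, so follow phospho-CREB and calcium activity before, during and after block. In mice, maintain inhibition using PSAM4-GlyR and repeated uPSEM817, with verified silencing and both channel-free and vehicle controls. If sustained inhibition reduces growth and the controls are unaffected, firing promotes metastatic growth, and your extra nodules are consistent with that.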